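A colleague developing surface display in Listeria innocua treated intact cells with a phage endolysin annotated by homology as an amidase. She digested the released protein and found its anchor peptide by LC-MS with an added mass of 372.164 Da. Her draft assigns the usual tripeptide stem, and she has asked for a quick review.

Fragment that ion to locate its alanine. A tetrapeptide missing L-Ala has the same formula, and annotation cannot guarantee the products when cells supply their own hydrolases. Such trimming can occur in CD27L digests of intact C. difficile, although that does not establish it in Listeria. Search both forms. Losses of 129.043 and 89.048 Da, with y ions shifted by 243.122 Da, support Glu first and Ala last. Losses of 71.037 and 200.080 Da support her assignment. Require several concordant ions that the protein's residues cannot explain.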